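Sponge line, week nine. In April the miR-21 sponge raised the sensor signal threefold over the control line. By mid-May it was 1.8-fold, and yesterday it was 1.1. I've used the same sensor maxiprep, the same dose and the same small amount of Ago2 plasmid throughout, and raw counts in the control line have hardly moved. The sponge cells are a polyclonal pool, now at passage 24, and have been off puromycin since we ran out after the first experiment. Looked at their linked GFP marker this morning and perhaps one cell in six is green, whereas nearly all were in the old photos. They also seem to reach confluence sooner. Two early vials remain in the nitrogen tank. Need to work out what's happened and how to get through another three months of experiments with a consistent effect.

Most likely, cells with little or no sponge have overgrown the pool since the puromycin ran out. The GFP loss and faster growth both fit, and steady control counts argue against the reagents. Promoter silencing may contribute. Genomic qPCR for GFP against early cells would distinguish them, with fewer copies indicating takeover, but I need to restart either way.

I'll order puromycin first, then thaw one vial and resume selection at the original dose after a day or two, alongside parental cells to confirm killing. Once over 90% are green and the sensor is back near threefold, I'll freeze at least ten vials, leaving the second original untouched. The control line needs a matching bank and both need a mycoplasma test.

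For the next three months, I'll maintain selection except in assay plates, thaw afresh every three weeks, and check GFP with every experiment, replacing cultures below 85%. Sensor and Ago2 doses stay the same.

If GFP fades despite puromycin, I'll sort the green cells. If both vials fail, I can sort the current pool or remake the line, with an inducible sponge if expression slows growth. Results from mid-May onward need repeating, since they probably underestimate the effect.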